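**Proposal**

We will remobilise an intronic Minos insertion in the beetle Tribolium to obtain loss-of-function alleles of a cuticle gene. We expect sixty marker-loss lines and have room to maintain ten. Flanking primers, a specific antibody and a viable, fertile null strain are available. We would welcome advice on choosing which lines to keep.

**Review**

This cull is irreversible, and any criterion drawn from textbook mutants will selectively remove odd ones. Maize geneticists can lose the correct fertility gene by requiring its mutation in every fertile descendant, because some acquire other restoring mutations. Requiring a shortened PCR product could similarly cost you alleles with small or distant lesions.

In Drosophila, complete Minos excision with intact exons can leave no detectable protein. That rests on one allele, so in beetles it is a suspicion. To check, stain homozygotes from all sixty lines beside wild-type and null animals. Cross reproducibly weak stainers to the null, retain those that fail to complement, and sequence their whole locus, including introns. Band size alone should neither eliminate a line nor qualify a control.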